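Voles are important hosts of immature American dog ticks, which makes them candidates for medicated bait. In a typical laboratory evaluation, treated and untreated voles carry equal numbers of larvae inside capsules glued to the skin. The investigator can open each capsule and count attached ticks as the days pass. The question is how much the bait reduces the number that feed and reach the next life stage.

Successful feeding is measured by recovering fed ticks. Cage each vole separately on wire above water, and collect twice daily from infestation through day 4, or longer if feeding continues. Sort replete larvae from flat ones. Percent efficacy is 100 × (C − T) / C, with C the mean replete yield of controls and T that of treated voles. After about eight weeks, apply the same formula to the nymphs that have emerged.

Inferring meals from a fall in attachment tends to exaggerate efficacy. Some larvae feed and leave unseen, others become visible late, and poisoned larvae remain fixed to the skin. Counting only swelling larvae does not help, since some shrivel where they sit. The size of this error is poorly established across species, so no standard correction exists.

Each vole is one replicate. Report how many yielded fed larvae alongside their plasma drug concentrations, because all survivors may come from one animal that ate little bait. Check that every control yields replete larvae and that both groups have similar fractions accounted for. Even a sound capsule result does not establish efficacy in wild voles.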